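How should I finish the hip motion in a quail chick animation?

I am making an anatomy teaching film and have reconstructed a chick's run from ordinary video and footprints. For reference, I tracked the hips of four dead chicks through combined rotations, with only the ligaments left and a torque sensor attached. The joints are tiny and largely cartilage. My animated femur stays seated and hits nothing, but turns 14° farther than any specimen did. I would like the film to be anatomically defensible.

Most people would first clamp the animation to the measured range, reasoning that a chick with muscles must be less flexible. That could erase real movement. Four delicate hips show only how far those hips were pushed. Living joints can exceed such limits by around 20°, although the evidence is sparse and that is no established allowance for quail.

Your best reference is bone motion from live running chicks, ideally biplanar X-ray recordings of complete strides. Look for that before editing.

Failing that, tabulate each specimen's endpoint with its other two rotations. Check whether sampling was sparse or torque low near your pose. If the tissue allows, retest at higher torque, discarding trials that loosen or tear it. Calculate the angle from your pose A to the closest measured pose B as arccos((trace(AᵀB) − 1)/2), using rotation matrices. Compare it with how far each chick exceeds the other three.

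If the amounts are similar, the run remains a candidate. State the excess in the caption, and say that confirmation requires measurements in living birds.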